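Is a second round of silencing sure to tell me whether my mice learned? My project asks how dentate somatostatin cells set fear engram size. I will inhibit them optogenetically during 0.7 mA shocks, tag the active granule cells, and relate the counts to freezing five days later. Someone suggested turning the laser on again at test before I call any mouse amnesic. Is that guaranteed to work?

Yes, repeating dentate somatostatin silencing brings out a fear association in mice that had it paired with shock. That has not been established for shocks under 2 mA or delays over two days, however, and your design has both. Outcomes also differ from lab to lab, so pilot it under your conditions.

The effort is worthwhile because laser-off freezing can miss a stored association, leading you to link engram size to a learning failure that never occurred.

1. Prepare opsin mice trained with light, opsin mice shocked without it, and fluorophore-only mice. Keep any mice intended for recall-evoked c-Fos separate, since silencing at test can alter granule cell activity.
2. Before training, record 3 minutes without light and 3 with it.
3. Test one cohort at about 24 hours and another at five days. Reuse the training fibers, wavelength and power, for example 10 mW at the tip.
4. Put every mouse in both the conditioning context and a novel one, with half starting in each. Natural recall can conceal a rise in the conditioning context, and silencing can interfere with that recall.
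5. Record 5 minutes off, 3 on and 2 off. The opening 3 minutes in the conditioning context measure laser-off recall.
6. Subtract percent freezing in the last 2 minutes before illumination from that under light, and check for a fall afterward. Novel-context freezing is modest, around 15% or sometimes half that, versus below 5% in fluorophore controls.

A reversible increase in either place, limited to the light-trained opsin group, demonstrates a stored fear association. It does not show that your tagged cells hold a context memory, since the silencing itself might be the cue. Reserve "consistent with impaired formation or consolidation" for a low-recall cohort with no increase in either place, verified silencing and controls that learned.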